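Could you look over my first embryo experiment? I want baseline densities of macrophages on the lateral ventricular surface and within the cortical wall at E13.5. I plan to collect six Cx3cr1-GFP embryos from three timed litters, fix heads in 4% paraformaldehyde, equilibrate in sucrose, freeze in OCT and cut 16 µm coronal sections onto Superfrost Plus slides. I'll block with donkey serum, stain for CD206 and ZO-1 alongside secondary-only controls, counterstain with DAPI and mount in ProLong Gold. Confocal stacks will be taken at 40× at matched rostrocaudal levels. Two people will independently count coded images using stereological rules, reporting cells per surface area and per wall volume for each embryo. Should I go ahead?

We are counting two populations that are held in place very differently. Cells in the cortical wall are surrounded by fixed tissue, whereas those on the ventricular surface rest against it with fluid on their other side.

Identity looks manageable. Cx3cr1-GFP labels both microglia and macrophages, CD206 helps describe their phenotype, and ZO-1 tells us which side of the apical boundary each cell occupies. Fixed GFP usually survives freezing, and heads this small should fix adequately. Cells cut by the section faces could inflate counts, but the stereological rules address that.

What those rules cannot tell us is whether a cell was still there when we imaged. Fixation may anchor a rounded surface macrophage only through a small contact, and a 16 µm section can separate much of its body from that contact. Once the OCT dissolves, the fragment has little support through blocking and repeated washes. Superfrost Plus should hold the broad sheet of tissue, but it is less dependable for isolated cells at the edge of a cavity.

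We could therefore have an intact ZO-1 line, clean secondary-only controls and two counters in close agreement, yet underestimate surface density while measuring the wall correctly. Similar losses in every embryo would even make the result look reproducible. I think selective loss is a real risk, although I cannot predict its size.

I would add one pilot before committing the six embryos. In a spare littermate, count surface GFP cells by confocal imaging in a thick, agarose-supported slab, well away from the cut faces, and compare matched regions from the other hemisphere processed as planned. If densities agree, go ahead unchanged. If the cryosections fall clearly short, use thick preparations for the surface counts and keep cryosections for the wall. I am fairly confident in the wall measurement, but would not yet trust the surface baseline.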